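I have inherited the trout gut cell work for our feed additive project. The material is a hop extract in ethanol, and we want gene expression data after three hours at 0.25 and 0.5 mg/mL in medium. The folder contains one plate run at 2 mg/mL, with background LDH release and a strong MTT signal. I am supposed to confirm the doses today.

Neither dose has actually been tested. At 2 mg/mL, harmful components could fall out of solution, leaving a leakage peak right where we plan to work. That isn't established for hops, but I can check. Early MTT won't settle it, since leaking cells can still reduce the dye.

I'll halve from 2 down to about 0.03 mg/mL, match ethanol throughout, and scale LDH from vehicle (0%) to full lysis (100%). Reading upward, I'll reject everything from the first result above 10%. I'll also spin cell-free mixtures, since losing proportionally more absorbance at higher doses would reveal precipitate.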